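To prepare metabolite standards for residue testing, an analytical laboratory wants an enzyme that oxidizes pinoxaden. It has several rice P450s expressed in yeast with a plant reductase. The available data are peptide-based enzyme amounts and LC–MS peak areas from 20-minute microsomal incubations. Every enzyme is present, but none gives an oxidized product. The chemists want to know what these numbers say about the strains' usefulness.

Begin with what produces a peak. Ignoring product loss, the amount formed is roughly P = E × k × t, where E is functional enzyme, k is its average turnover under the local conditions, and t is time. A blank means only that P fell below the detection limit.

Changing format changes these terms. Microsomes remove the cell's uptake barrier but run for 20 to 120 minutes. Cultures run for 1,440 minutes, but restricted entry can lower k. Neither must give the larger P. This could explain why cells can miss nicosulfuron oxidation and microsomes can miss pinoxaden oxidation, although both explanations remain unproven.

Peptide measurements put only a ceiling on E, and another herbicide has its own k. Hence only a known oxidizer of the same substrate, in the same format, validates a blank.

The procedure follows. Lacking that validation, feed induced cultures pinoxaden for 24 hours and compare their supernatants with those of identically fed empty-vector yeast by LC–MS. Confirmed product above that background identifies an active strain, without giving a specific activity. For a nicosulfuron standard, start instead with microsomes plus NADPH.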